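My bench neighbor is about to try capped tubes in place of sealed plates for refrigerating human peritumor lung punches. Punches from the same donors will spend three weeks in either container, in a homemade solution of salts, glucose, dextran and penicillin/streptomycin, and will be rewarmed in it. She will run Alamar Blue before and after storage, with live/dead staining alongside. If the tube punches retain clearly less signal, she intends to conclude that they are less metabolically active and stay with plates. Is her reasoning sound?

Her reasoning is sound. There is a circumstance in which a protective additive pulls this measurement down. When human lung punches spend three to four weeks in cold, complete TiProtec and are rewarmed in it, the iron chelators deferoxamine and LK 614 lower their Alamar Blue activity, and live/dead staining can miss the loss.

Her tissue, timing and rewarming all resemble that case, but her solution consists of salts, glucose, dextran and antibiotics. Neither chelator ever touches the punches, so neither can remove iron during storage or interfere with dye reduction afterward.

What remains is an ordinary comparison of two containers, and she has designed it sensibly. Using the same donors keeps patient differences out of the contrast, and the initial readings account for punches that start with different amounts of active tissue. Her assay also measures the reducing activity she wants to compare.

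She should go ahead as planned, subtract blanks, express each punch relative to its starting value, and stay with plates if the tubes retain clearly less.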